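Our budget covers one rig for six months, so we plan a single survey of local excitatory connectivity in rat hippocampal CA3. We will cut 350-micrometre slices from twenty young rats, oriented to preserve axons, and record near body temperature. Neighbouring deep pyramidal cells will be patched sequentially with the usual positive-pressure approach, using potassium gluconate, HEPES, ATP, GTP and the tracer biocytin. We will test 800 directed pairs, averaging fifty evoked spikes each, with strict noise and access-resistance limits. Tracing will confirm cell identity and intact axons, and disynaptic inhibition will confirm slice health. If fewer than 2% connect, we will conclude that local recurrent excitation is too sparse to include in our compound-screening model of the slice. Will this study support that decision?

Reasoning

With 800 pairs, a true connectivity of 1% gives about eight connections and a 95% interval of roughly 0.4 to 2%, so sampling is adequate unless you land near the cutoff. Severed axons would lower the count, but your orientation and tracing address that, and your model concerns the slice anyway.

Positive pressure, however, sprays internal solution into the tissue. The potassium depolarises neighbours but clears quickly, so it should matter little by recording time. ATP is more troubling, because extracellular enzymes convert it to adenosine, which strongly suppresses glutamate release at CA3 recurrent synapses through A1 receptors. Millimolar ATP diluted a hundredfold still leaves tens of micromolar, ample to supply an active dose. Deep cells require longer approaches, and each successive pipette doses the very neighbourhood you are testing. Adenosine also clears, so the size of the effect depends on how long suppression persists, which I cannot predict.

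Your controls could miss this. Averaging fifty sweeps cuts noise about sevenfold, but a tenfold fall in release probability shrinks the average response tenfold, potentially hiding a weak connection. Traced axons would look normal, and disynaptic inhibition could survive through strong synapses onto interneurons outside the plume.

The cutoff itself also needs care. Among a few thousand pyramidal cells, even 1% connectivity could give each cell tens of inputs, and CA3 bursts can recruit connected partners. Sparse wiring can therefore still influence how a compound acts.

As designed, the study would not safely support dropping recurrent excitation. I consider ATP-driven undercounting a credible risk, though not a certainty, and I am surer that a low percentage alone cannot establish irrelevance. Run the survey with pipette tips front-filled with ATP-free solution, checking early against your usual filling that it preserves evoked recurrent responses. Then omit recurrence only if including the measured connectivity and strengths leaves your model's screening predictions essentially unchanged.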